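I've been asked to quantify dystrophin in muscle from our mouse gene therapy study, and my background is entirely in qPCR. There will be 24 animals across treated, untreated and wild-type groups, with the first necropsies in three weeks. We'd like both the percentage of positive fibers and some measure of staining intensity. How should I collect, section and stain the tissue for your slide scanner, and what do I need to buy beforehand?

Use unfixed frozen sections co-stained for dystrophin and laminin, which outlines every fiber for counting. Mount muscles transversely on cork with tragacanth, freeze for 20 seconds in isopentane cooled with liquid nitrogen, and store at minus 80°C. Avoid formalin, and practice on spare mice now, because ice damage ruins measurements. Save the opposite muscle for western blot and qPCR.

Buy those freezing supplies, OCT, charged slides, coverslips, a hydrophobic pen, goat serum, rabbit anti-dystrophin, rat anti-laminin alpha-2, cross-adsorbed anti-rabbit 647 and anti-rat 488 secondaries, and DAPI mountant. Check the epitope against your construct, since most microdystrophins lack the C-terminus. If only a mouse monoclonal fits, add a mouse-on-mouse kit. Confirm the scanner's filters before ordering.

Cut 8 to 10 µm midbelly sections at about minus 20°C. Air dry for 30 minutes, block in 10% serum for an hour, and apply primaries overnight at 4°C, titrating around 1:100 to 1:400. Wash in PBS, add secondaries at 1:500 for an hour, wash and mount. Include all three groups and a secondary-only control in every batch.

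Scan at 20x with identical exposures, keeping the brightest samples unsaturated. Working blinded, segment fibers on laminin in QuPath and set positivity from untreated muscle, allowing for rare revertant fibers. Report percent positive fibers and background-subtracted membrane intensity relative to wild type, per animal.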